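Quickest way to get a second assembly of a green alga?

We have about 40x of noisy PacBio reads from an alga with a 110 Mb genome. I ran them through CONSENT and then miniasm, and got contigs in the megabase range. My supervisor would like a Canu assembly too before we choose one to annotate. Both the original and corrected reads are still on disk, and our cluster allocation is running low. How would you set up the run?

Most people would load the corrected reads and skip Canu's slow correction stage. Spend the hours and give Canu the original reads instead. At your genome size, substituting CONSENT can reduce NGA50, a measure of correctly aligned contig length, roughly ten- to thirtyfold. You could get contigs of tens of kilobases with a third of the assembly gone. Your good miniasm result doesn't show that Canu can use those reads.

A cheap pilot won't settle this either. Small genomes can conceal the failure, and simulations can favor Canu where real reads favor miniasm.

Also run miniasm on the original reads and polish afterward, since prior correction can fragment its assemblies too. Compare all three on contiguity, misassemblies and base accuracy. Then check total length and the length in contigs over 50 kb against 110 Mb. Both should come close.

Evidence for the CONSENT problem on real reads is thin, so let those checks decide for your alga. If you do try the shortcut and it collapses, restart from raw reads before adjusting any parameters.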